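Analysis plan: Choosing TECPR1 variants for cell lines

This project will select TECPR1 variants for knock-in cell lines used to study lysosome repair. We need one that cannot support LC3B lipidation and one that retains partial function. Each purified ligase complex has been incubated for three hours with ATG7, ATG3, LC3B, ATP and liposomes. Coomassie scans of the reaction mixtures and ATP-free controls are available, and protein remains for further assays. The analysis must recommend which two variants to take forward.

Every variant was assayed with ATG7 and ATP, which can produce a fast LC3B band however defective the ligase is. That band can contain soluble AMPylated LC3B as well as LC3B-II. A completely inactive variant could thus be chosen as the partially functional one, undermining the cell experiments. ATP-free controls lack both species and cannot expose this mistake.

**Measurement.** Selection will rest on new reactions separated into membrane and soluble fractions.

1. Protein stocks will be precleared by centrifugation. Variants will be run beside wild type and controls omitting ATG3, liposomes or ATP. The ATG3 omission will reveal the signal generated without conjugation. A ligase-free reaction will define baseline lipidation.
2. Before any detergent is added, liposomes will be sedimented at approximately 180,000 × g for 30 minutes. Supernatants will be withdrawn immediately and in full.
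3. Paired fractions will be adjusted to identical volumes in sample buffer and loaded equally in neighbouring lanes. Coomassie signals will be background-corrected and kept within the linear range.
4. The endpoint will be 100 × fast pellet band / total LC3B across both fractions. Fast material in the supernatant will enter the denominator only.

**Acceptance criteria.** The fast pellet signal must depend on ATG3, ATP and liposomes. Pellets lacking ATG3 or liposomes will define nonspecific recovery. Membrane sedimentation will be verified with fluorescent lipid, with poor recovery prompting longer centrifugation or flotation.

**Selection.** The inactive candidate must be indistinguishable from the ligase-free baseline. The partial candidate must lie reproducibly above that baseline and below wild type.

**Existing scans.** No constant correction will be applied, because active variants may use up intermediate that inactive variants leave behind. Since the error has no established typical size, we will estimate it for each variant as the fast supernatant band divided by total LC3B. The original scans will inform selection only if that share is negligible in all conditions.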